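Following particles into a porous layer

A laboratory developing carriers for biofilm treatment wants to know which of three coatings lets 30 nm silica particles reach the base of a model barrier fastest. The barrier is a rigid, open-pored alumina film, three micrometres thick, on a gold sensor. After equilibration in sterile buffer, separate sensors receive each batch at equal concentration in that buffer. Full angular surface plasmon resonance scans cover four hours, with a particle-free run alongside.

Rank these batches by the rise in resonance angle. The plasmon senses only the few hundred nanometres nearest the gold, and silica replacing buffer in that region raises the refractive index and therefore the angle.

This reading becomes unreliable in a living biofilm, whose base can loosen and pull the angle down for hours even as particles arrive. There, reflectivity at the dip minimum is the better early indicator. The present barrier, however, is rigid alumina already equilibrated in buffer. It has no soft matrix to loosen, so the usual analysis applies.

Fit each dip locally to obtain its angle θ, and calculate Δθ = θ(t) − θ(t₀), where t₀ is the injection time. Subtract the particle-free run to remove drift, and plot the three corrected curves against time. The coating with the earliest sustained rise delivers detectable material to the base fastest. For particles of similar size and composition, a higher plateau indicates greater accumulation. Repeat on fresh sensors, and treat differences smaller than the variation between repeats as ties.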